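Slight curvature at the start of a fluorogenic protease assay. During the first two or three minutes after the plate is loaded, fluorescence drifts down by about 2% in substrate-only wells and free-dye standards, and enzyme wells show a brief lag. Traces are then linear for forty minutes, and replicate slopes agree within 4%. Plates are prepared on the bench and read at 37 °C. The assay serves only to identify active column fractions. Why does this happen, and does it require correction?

This is almost certainly the plate warming to 37 °C, and it needs no correction for identifying active fractions. Many fluorophores become slightly dimmer as temperature rises, which explains the dip, while the protease speeds up as it warms, which explains the lag. The free-dye standards are the giveaway, because they drift with no enzyme or substrate present.

Forty linear minutes and replicates within 4% mean the assay is working well, so carry on as follows:

1. Ignore the first five minutes and fit slopes over the same window for every well, such as 5 to 30 minutes.
2. Subtract the substrate-only slope over that window.
3. Plot the slopes against fraction number alongside the A280 trace, and run the peak fractions on a gel before pooling.

If a future peak fraction is active enough to exhaust the substrate early, it could give a high but flat trace and be scored as inactive. A glance at the raw curves will catch that, and a tenfold dilution will usually fix it.

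Should you later need true initial rates, warm the covered plate and the substrate separately at 37 °C for about ten minutes before mixing. For the present job, you could probably shorten the read to fifteen minutes and get your fractions pooled sooner.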